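A measurement that responds to several things will exaggerate whichever one we name it after.

Consider the solid that calcium chloride brings down from a mild seaweed extract. It is often weighed as alginate, a gelling polysaccharide, but it holds other material too. Only analysis of its sugars and ash shows how much deserves the name.

Similarly, an oily drug that vanishes from a liver enzyme preparation is often counted as metabolized. Yet much can disappear without metabolism, in amounts that differ inexplicably between preparations. Both totals hide contributions from something else.

**Exercise**

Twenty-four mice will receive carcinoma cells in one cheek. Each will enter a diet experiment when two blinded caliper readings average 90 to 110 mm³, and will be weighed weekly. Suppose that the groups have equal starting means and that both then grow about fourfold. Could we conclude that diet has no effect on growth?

**Solution**

No. The caliper volume corresponds to the pellet or the vanished drug, and normal muscle to the uncounted contributor. Equal means can conceal unequal tumors, and padded baselines squeeze ratios together, so a real effect could be lost. Calipers also tend to read low above about 200 mm³ at this site, a separate fact that worsens the compression.

A mouse cheek reading near 100 mm³ may contain almost no tumor, and averaging blinded readings won't change that. Scan by CT before allocation, subtracting the mirror image of the healthy side automatically. Admit mice above the imaging floor, randomize within blocks of imaged volume, and form ratios only between scans. Without imaging, randomize on a fixed day and compare later absolute volumes instead of fold-change.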